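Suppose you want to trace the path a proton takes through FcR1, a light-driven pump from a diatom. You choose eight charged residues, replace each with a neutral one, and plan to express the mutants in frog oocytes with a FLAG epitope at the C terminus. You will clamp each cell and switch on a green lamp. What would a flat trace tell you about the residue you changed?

Very little, because an epitope attached directly there leaves even wild-type FcR1 with little or no current. So does eYFP, and the unmodified pump barely registers either. What brings the eYFP fusion back is the Kir2.1 trafficking signal inserted before the tag, and it works best alongside an N-terminal targeting leader. So first record wild type three ways, always with that leader: untagged, directly tagged and with the Kir2.1 insert. Make your mutants in a version that responds reliably, and confirm that a silent mutant reaches the surface before you call its residue essential.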